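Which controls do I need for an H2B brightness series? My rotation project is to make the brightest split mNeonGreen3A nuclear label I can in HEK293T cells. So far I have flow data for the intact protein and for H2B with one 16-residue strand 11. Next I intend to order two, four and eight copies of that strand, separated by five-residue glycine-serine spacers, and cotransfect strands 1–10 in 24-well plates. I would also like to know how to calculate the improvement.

The standard approach is to repeat whichever strand works well alone, but that fails for mNeonGreen3A. Although one native strand approaches the intact protein, you should expect only about a third more signal from four. The repeats probably bury one another's hydrophobic residues and become unavailable. Use your planned series as the control, and build a redesigned series next to it.

1. Predict the structure of the array by itself and look for contacts between copies. Then see which residues the assembled barrel can spare. The last three, an aspartate and two methionines, are dispensable, and the methionines sit in the predicted cluster. The prediction is only moderately confident, so let fluorescence decide.

2. Take those three residues off every copy. This is the central change. Give the shortened strand one or two new terminal aspartates so that copies may repel, and make each version with and without tyrosine substituted for phenylalanine 12. Your spacers are fine.

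3. Leave everything attached to H2B, as arrays without a folded partner are faint. If the vendor rejects the repeats, double them stepwise using BglII and BamHI. The junction encodes glycine and serine, so it fits within a spacer.

4. Run the variants as arrays beside their native counterparts. Picking the best single tag first would miss the very defect you are fixing. Each tag transcript needs a reference fluorophore, and strands 1–10 need another marker. Give every well the same total DNA, with large-fragment and tag plasmids at 4:1.

5. For each marker-positive cell, divide green by reference, then take the median as B. Report B(n)/B(1) together with B relative to the intact protein, because damaging the single tag makes the gain look better. Roughly twofold at four copies is a realistic goal.

6. Compare emission spectra and examine your highest expressers under a microscope. Even an optimized strand may aggregate at eight copies.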